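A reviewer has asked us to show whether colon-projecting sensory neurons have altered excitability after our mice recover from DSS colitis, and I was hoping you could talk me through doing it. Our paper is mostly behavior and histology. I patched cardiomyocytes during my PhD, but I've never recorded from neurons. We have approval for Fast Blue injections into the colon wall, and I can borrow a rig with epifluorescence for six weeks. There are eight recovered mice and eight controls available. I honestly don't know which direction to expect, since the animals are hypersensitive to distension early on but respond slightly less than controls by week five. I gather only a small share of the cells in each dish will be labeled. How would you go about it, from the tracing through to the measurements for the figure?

I'd use whole-cell current clamp at week five, with a protocol that can detect change in either direction.

1. Practice on spare mice first, and stagger the cohort so recovery times match.
2. Inject 2% Fast Blue at three to five distal colon sites, about 2 µL each, 7 to 14 days before recording. Rinse away leaks, which label other organs.
3. Dissociate L6 to S1 ganglia in collagenase and dispase, keeping T13 to L1 separate if you take them. Plate in small drops on polylysine and laminin to concentrate the labeled cells, and record within 24 hours.
4. Find cells with brief UV exposure. Use 2 to 4 MΩ pipettes, potassium gluconate internal and HEPES saline at a fixed temperature. Aim for six to eight cells per mouse, blinded.
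5. Record resting potential, capacitance and input resistance. From -60 mV, find rheobase in 10 pA increments, then give 1 s steps up to four times rheobase. Find rheobase with 1 s ramps too, up to a ceiling most controls fire below, say 1 nA. Ramp responses and repetitive firing need sodium channels to stay available, so they can change while step rheobase doesn't. Keep cells that fire only to steps, scored as above the ceiling.
6. Show example traces, resting potential, both rheobases, the fraction firing to ramps and spike count against current. Plot mouse means and use a mixed model, with confidence intervals so that a null result is informative.

If labeled cells prove too scarce to patch, calcium imaging with a red indicator samples more of them, though less directly. Avoid Fura-2, which shares Fast Blue's UV excitation.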